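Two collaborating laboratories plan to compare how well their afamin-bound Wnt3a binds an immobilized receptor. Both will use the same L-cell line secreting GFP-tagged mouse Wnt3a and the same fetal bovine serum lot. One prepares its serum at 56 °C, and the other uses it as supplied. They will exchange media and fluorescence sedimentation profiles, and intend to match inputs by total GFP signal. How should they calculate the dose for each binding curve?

Start from what the detector counts. Every tagged molecule contributes fluorescence, whichever form it occupies, so after background subtraction:

F(total) = F(complex) + F(assemblies) + F(other).

Sedimentation separates these terms. The afamin complex runs near 7.0 S, and high-molecular-weight assemblies run from about 9.6 S upward. Define f as the 7.0 S area divided by the total area. If C is the total Wnt3a concentration, the concentration of afamin-bound Wnt3a is approximately f × C.

Matching total fluorescence makes C equal in the two laboratories. The ratio of their complex doses is then f₁/f₂, which equals one only when their distributions agree. With unheated serum, f is around one third, and assemblies account for around half. Preheating serum at 56 °C lowers f, so a difference in input could be misread as a difference in binding.

Increasing the volume to compensate also adds more assemblies, which can signal and cannot be treated as inert. Both laboratories should therefore culture with unheated serum, use f × C to plan the harvest, isolate the complex by size, and dose by the fluorescence of that fraction.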